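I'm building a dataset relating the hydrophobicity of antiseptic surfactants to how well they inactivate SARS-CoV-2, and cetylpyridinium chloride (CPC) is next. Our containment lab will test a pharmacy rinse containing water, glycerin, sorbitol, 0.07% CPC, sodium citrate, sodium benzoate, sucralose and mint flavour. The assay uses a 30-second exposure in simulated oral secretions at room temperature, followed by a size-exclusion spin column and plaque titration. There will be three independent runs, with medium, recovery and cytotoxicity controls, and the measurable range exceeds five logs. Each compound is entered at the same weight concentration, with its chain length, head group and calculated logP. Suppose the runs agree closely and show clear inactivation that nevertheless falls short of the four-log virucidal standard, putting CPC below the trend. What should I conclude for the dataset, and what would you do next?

Close agreement would show that this rinse reproducibly gives partial inactivation in your assay. With more than five logs of range, the shortfall would not be a detection limit, and satisfactory recovery and cytotoxicity controls would exclude column losses and cell damage. Surfactant carried past the column would tend to exaggerate killing, so it cannot explain a low result. Proteins in the secretions may bind CPC, and thirty seconds is short, but those conditions belong to the comparison if every compound faces them. The four-log standard is a product threshold with no special meaning for your trend.

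The difficulty is assigning the result to the molecule. CPC could really fall below the line, because longer chains favour micelles and activity can level off as hydrophobicity rises. But the same shortfall could come from the bottle. Benzoate and citrate can associate with the cationic head group, and mint oils can stabilise micelles, lowering the free CPC available to attack the envelope even when the label concentration is correct. I can't tell how much this matters in your rinse, but none of your controls separates it from weaker intrinsic activity, and further repeats would not either. The risk is that a formulation effect enters the dataset as a convincing chain-length or head-group effect.

Record the measured reduction as a result for the product, and keep it out of the hydrophobicity fit for now. Next, ask the lab to run pure CPC at 0.07%, in the vehicle used for your other compounds, beside the same rinse in the unchanged assay. If pure CPC reaches the trend while the rinse stays low, the shortfall belongs to the product. If both stay low, you have good grounds for a real departure under these conditions. Either way, the pure compound supplies the value you enter.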